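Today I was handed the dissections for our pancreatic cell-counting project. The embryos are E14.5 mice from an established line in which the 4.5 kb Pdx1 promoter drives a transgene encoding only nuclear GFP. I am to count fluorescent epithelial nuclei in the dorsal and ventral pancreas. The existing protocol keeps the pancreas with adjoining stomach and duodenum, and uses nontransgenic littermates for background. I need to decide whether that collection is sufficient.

Do I need the lungs too? I would if this promoter drove FGF10, which seems to sustain early lung cells that briefly express Pdx1 and can deform even a single lobe. Then I would sample every lobe. But this line makes only GFP, which supplies no signal to maintain progenitors or alter their neighbours. Any fleeting activity elsewhere has no bearing on my pancreatic counts, and I am making no claim about other organs. I will collect the usual tissues, set background with the littermates and start counting.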